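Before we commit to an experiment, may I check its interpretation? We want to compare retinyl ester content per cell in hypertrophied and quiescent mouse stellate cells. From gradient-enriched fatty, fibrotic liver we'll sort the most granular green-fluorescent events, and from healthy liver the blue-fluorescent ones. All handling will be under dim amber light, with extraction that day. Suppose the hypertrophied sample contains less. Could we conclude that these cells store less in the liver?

Most people would ask about light destroying the retinoids, but your amber lighting covers that for the bench work.

My concern is that one group alone is drawn from the far end of a physical measurement. Such a tail can be rich in abnormal or injured specimens, and their condition then gets confused with the difference between groups.

Your granular gate will yield mostly opaque cells that lack distinct droplets, although they remain green enough to look pure. They are probably damaged. Whether they lose retinyl esters is unknown, but if they do, you would underestimate storage and attribute the shortfall to disease. So the conclusion wouldn't be secure.

Exclude the highest side scatter and collect the medium band of green cells. Display scatter linearly so that the bands separate, and take it from a 561 nm laser if you can. Set the cutoff by viewing 100–200 cells from each band and finding where opaque ones become the majority. Even below it, only around half will be intact, so score an aliquot of every sample and report that fraction beside the ester measurement.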